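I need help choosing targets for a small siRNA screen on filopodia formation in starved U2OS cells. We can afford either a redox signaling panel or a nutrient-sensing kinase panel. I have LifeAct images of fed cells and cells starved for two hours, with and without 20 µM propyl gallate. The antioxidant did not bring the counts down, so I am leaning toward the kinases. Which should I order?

Most people would drop the redox panel, but hold your order. Propyl gallate can enhance this response, probably by acting like superoxide dismutase and generating more extracellular H₂O₂, the actual signal.

First run three two-hour comparisons. Most importantly, starve cells with and without 60 µg/mL catalase. Then test fed cells with and without 0.2 mM H₂O₂, and starved, propyl gallate-treated cells with and without catalase.

Choose the redox panel if catalase blocks induction and peroxide mimics it, especially if catalase also erases any enhancement. Otherwise the kinases are reasonable, although intracellular oxidants remain possible.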